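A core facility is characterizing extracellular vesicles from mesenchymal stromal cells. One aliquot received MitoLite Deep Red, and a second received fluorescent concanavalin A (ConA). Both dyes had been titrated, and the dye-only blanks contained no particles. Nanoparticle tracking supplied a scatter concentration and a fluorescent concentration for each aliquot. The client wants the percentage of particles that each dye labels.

Scatter measures the concentration S of detectable particles. If a fraction p stains, the fluorescent concentration is F = r × p × S, where r represents any effect of a second dye. When ConA and MitoLite are added to the same tube together, MitoLite's r can approach zero, which calls for staining with MitoLite first.

Here each dye had its own aliquot, so r = 1 and p = F/S. Report 100 × F/S for each tube, using the same dilution correction for both readings. No restaining is needed.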